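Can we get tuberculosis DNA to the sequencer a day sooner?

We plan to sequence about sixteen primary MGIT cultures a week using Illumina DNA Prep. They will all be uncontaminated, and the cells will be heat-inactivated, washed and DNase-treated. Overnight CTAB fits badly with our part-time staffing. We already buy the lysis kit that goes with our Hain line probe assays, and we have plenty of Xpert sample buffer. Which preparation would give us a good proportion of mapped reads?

Best answer: Use your GenoLyse kit, followed by ethanol precipitation and beads. Although alkaline lysis sounds wrong for tagmentation, expect roughly four-fifths of reads to map, much like CTAB. Leave the Xpert buffer alone, because its heated extracts fail library preparation even when purified and high in yield.

Lyse cells from 5 mL, extending the 95°C step to 10 minutes, and keep lysate and pellet together until precipitation. Spin at 21,000 × g for 10 minutes. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol. After an hour at −20°C, spin for 10 minutes at 4°C, wash with 70% ethanol, dry, and dissolve in 20 µL of water. Clean with an equal volume of AMPure XP, and use 10 library PCR cycles.

The evidence is slim, so first extract a few cultures both ways, including a low-yield one. Amplify a 615 bp pncA fragment and troubleshoot if it is absent. A band catches nothing about mapping, so sequence the pairs, and switch if mapping and depth per read are at least comparable.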